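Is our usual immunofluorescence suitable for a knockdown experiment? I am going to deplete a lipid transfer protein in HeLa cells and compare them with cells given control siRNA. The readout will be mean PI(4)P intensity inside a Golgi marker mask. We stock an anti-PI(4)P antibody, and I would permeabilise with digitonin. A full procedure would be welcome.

In fixed cells, the PI(4)P pool that an antibody shows depends on the preparation. Digitonin protocols show the Golgi and miss the plasma membrane, while saponin protocols do the opposite. This matters when someone needs both in the same cell. The default then is a purified fluorescent P4C probe with its entire recipe, from prewarmed fixative through cold saponin staining, which shows those two pools and endosomes.

Your measurement lies wholly inside the Golgi mask. Antibody with digitonin shows that pool, and the missing surface signal costs you nothing. Keep your lab's working Golgi protocol, which will typically run like this:

1. Grow knockdown and control cells on coverslips to similar density, and confirm depletion in a parallel sample. Avoid cells strongly expressing a PI(4)P sensor, as that can abolish staining.
2. Fix in 2% paraformaldehyde in PBS for 15 minutes at room temperature.
3. Rinse three times in PBS with 50 mM ammonium chloride to quench the fixative.
4. Permeabilise for 5 minutes with 20 µM digitonin in PIPES-buffered saline, then rinse three times. Time this equally for all coverslips, and leave other detergents out of later solutions.
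5. Block for 45 minutes in the same saline with 5% normal serum.
6. Apply the PI(4)P and Golgi marker antibodies at their established dilutions for an hour.
7. Wash, add the matching fluorescent secondary antibodies for 45 minutes, and wash again.
8. Post-fix for 5 minutes in 2% paraformaldehyde, quench, rinse and mount.
9. Image both groups at identical settings without saturating the detector. Draw masks from the marker channel so that dim PI(4)P staining does not shrink the region measured.
10. Subtract background and compare mean intensities across independent transfections.

Go ahead with the antibody and digitonin, and report the outcome as the effect on Golgi PI(4)P staining.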